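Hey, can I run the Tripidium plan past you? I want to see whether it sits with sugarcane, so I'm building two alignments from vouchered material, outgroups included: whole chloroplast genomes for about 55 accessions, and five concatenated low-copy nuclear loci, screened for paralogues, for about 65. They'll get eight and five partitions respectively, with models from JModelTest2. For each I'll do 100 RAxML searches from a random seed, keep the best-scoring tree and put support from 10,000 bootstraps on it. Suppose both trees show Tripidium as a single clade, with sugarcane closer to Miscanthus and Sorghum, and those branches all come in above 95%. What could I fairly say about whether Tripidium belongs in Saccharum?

The inference depends first on whether the searches find the right region of tree space. With 55 to 65 accessions, RAxML cannot examine every tree and could stop at a local optimum. However, this is a modest problem for the program. Even if a single search reached the best region only 10% of the time, 100 different starting trees would all miss it with a probability of roughly 0.003%. Competing optima usually differ at weakly supported branches, and a search artefact is unlikely to produce the same strongly supported arrangement in two separate datasets. With 10,000 bootstraps, sampling error near 95% is only about 0.2 percentage points.

A more substantial concern is that gene histories can differ from species history in these frequently hybridising, polyploid grasses. The plastome supplies roughly 140,000 bases but only one genealogy, while the nuclear alignment probably supplies a few thousand bases from five, and one locus could dominate it. Chloroplast capture or incomplete lineage sorting could therefore mislead either analysis. To overturn the conclusion, though, the maternally inherited plastome and the paralogue-screened nuclear data would both have to mislead in the same direction. That is possible but unlikely, and their agreement is the strongest part of the evidence. Substitution saturation is also an unlikely explanation, since divergence within this tribe is roughly a percent or so for plastomes and several percent for nuclear loci.

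It would be fair to say that chloroplast and nuclear evidence both strongly support the sampled Tripidium as a monophyletic lineage outside Saccharum. Because sugarcane is closer to Miscanthus and Sorghum, a Saccharum containing Tripidium would not be monophyletic unless it also absorbed those genera. The results therefore support recognising Tripidium as a separate genus, with the formal name best anchored by including its type species, T. ravennae.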